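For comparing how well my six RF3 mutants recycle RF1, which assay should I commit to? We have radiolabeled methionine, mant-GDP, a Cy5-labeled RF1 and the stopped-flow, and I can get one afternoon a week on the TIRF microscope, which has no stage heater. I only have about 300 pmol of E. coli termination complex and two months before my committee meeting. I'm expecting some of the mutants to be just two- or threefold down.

Commit to multiple-turnover peptide release with your radiolabeled methionine and limiting RF1. It reports recycling, uses little complex, and should resolve twofold differences in triplicate, provided your complex carries the label.

Start with 40 µL reactions containing 50 nM complex, 1 nM RF1, 0.5 µM RF3 and 1 mM GTP, plus PEP, pyruvate kinase and BSA, at 30°C. Keep them warm, because near 20°C ribosomes that have just released a short peptide can wait tens of seconds before rotating, however good the RF3, which would make your mutants resemble wild type. Quench six 5 µL samples into cold TCA, spin, and count the supernatants, fitting the first 20 to 30% of release. Include controls without RF3, without RF1, and with excess RF1 for the endpoint.

At 2 pmol per time course, triplicates of six mutants, wild type and the no-RF3 control cost 48 pmol. First spend about 30 pmol titrating wild type, and confirm that halving RF1 halves the rate. If RF3 stimulates only weakly, try 37°C. Then compare mutants at both subsaturating and saturating RF3, since saturation can hide binding defects. That leaves roughly half your stock after controls. Freeze single-use aliquots and run wild type every day.

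Stopped-flow with Cy5-RF1 is the fallback if your complex is unlabeled and can't be remade, but it needs a validated dissociation signal and considerably more material. Mant-GDP measures nucleotide exchange, so save it for explaining an interesting mutant. I'd skip TIRF for now, because on an unheated stage that same wait could dominate RF1's first dwell, and eight afternoons with drifting temperature could easily blur a twofold effect.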